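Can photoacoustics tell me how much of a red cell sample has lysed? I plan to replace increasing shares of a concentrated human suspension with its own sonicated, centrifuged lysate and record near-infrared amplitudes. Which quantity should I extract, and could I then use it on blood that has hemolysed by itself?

Best answer: In such mixtures, apparent total hemoglobin tracks intact cells, falling roughly one for one up to 30% lysate. Unmix fluence- and gain-normalized 700 and 905 nm amplitudes to get that total, T. The lysate fraction is roughly 1 − T/T0, with T0 from the unlysed suspension.

Spinning may remove hemoglobin, however, so real hemolysis could behave differently. First compare 30% unspun freeze-thaw lysate with intact cells at assay-verified equal hemoglobin, including a 30% saline dilution that must lower the signal. If both lower it, recalibrate with unspun standards. If only saline does, measure lysis from supernatant hemoglobin.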